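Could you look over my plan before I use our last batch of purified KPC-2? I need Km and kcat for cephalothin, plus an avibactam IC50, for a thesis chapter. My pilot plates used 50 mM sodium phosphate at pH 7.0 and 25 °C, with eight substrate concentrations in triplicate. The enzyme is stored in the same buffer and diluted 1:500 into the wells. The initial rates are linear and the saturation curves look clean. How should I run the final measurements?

Change the buffer first. Phosphate competitively inhibits KPC-2 with a Ki near 7 mM, so Km,app = Km × (1 + [phosphate]/Ki). At 50 mM, expect Km to be up to about eightfold too high, with little change in kcat. The avibactam IC50 will also be severalfold too high. Your curves look clean because competition leaves them hyperbolic.

1. Make 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA. For 500 mL, dissolve 1.19 g HEPES free acid, 4.38 g NaCl and 50 mg BSA, and adjust to pH 7.0 with NaOH at 25 °C. Keep the HEPES dilute, because higher concentrations also raise Km.
2. Keep phosphate carryover below about 0.5 mM. Your enzyme dilution contributes an acceptable 0.1 mM, but check the substrate and inhibitor stocks too.
3. Run replicated saturation curves at 10, 25, 50 and 100 mM of each buffer, matching pH and equalizing ionic strength with NaCl. Rising Km with steady kcat indicates competition.
4. Measure your final constants and IC50 in the dilute HEPES, and report its full composition.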